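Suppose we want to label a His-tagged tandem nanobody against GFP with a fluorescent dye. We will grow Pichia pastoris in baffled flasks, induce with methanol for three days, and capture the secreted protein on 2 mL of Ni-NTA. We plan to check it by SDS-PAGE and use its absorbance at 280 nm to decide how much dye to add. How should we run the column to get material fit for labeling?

Wash the bound nanobody with 1% lauryldimethylamine N-oxide, the detergent known as LDAO. That is the step to write down. Nanobodies from methanol-induced Pichia can come off nickel resin strongly yellow, carrying a pigment with a broad peak near 400 nm. Your gel may look better than 90% pure, but it only reports on proteins. Meanwhile, the pigment may inflate the very reading you want for your dye calculation.

Make everything in 20 mM Tris, 150 mM NaCl, pH 8.0. After loading, run 20 column volumes with 20 mM imidazole, which for us is 40 mL. Next come 20 volumes with 1% LDAO, another 40 mL. Then rinse with 30 volumes, or 60 mL, of plain buffer, and elute with 300 mM imidazole. Scan against elution buffer. You get colorless protein, with nothing detectable from 350 to 500 nm and no noticeable loss.

Could you use something already on your shelf? The color survives the imidazole wash, and experience at the bench is that it also survives 1 M salt and anion exchange. Triton X-100 at 1% does nothing. Even 1% Empigen, a fellow zwitterionic detergent, helps only a little.

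This wash is established for divalent nanobody fusions grown in flasks, and antigen binding is known to survive in one of them. When you move to a different protein or resin, split the loaded resin, give one half LDAO and the other buffer, and finish both identically. Judge recovery on a gel, then compare spectra and activity at equal concentrations. Keep LDAO if the color goes while recovery and activity hold, and otherwise try another separation. Drop it if even the concentrated control has no pigment absorbance, and troubleshoot first if neither half is active.

We don't know how much detergent outlasts the rinse, so measure it if your application is sensitive. For our tandem nanobody, we wash with LDAO, confirm GFP binding, and then label.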